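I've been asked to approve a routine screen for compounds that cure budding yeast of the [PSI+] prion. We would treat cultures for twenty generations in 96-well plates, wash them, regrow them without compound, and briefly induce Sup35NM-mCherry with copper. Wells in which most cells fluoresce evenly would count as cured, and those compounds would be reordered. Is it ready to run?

The obvious worry is that coloured compounds will interfere with imaging, but washing and regrowth take care of that.

What bothers me more is that a hit depends on a tag vouching for the condition of the protein attached to it. A sturdy marker can remain after its owner has fallen apart. Citrus breeders meet this when stems on infected rootstocks give bacterial PCR signals without being infectious, probably in part because dead bacteria still contain DNA.

My leftover marker would be fluorescent fragments that can't enter aggregates. They would make uncured cells look cured, and we would buy a shelf of useless compounds.

So it isn't ready. Known [PSI+] yeast usually looks diffuse with Sup35NM-mCherry, probably because of such fragments, and an even glow therefore can't demonstrate curing. I'll switch to Sup35NM-GFP, or TagRFP-T if we must keep red. Every plate will include untreated [PSI+] and [psi-][pin-] wells with the same construct, induced with 50 µM copper sulfate. I'll call hits only on plates where the untreated positive shows clear foci.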